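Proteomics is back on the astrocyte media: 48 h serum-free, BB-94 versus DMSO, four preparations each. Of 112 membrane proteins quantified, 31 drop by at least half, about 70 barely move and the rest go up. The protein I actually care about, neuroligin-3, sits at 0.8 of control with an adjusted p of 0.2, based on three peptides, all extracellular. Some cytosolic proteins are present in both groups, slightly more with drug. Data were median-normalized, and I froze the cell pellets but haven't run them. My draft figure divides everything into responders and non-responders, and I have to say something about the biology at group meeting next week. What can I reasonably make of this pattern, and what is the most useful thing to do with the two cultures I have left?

You can say that metalloproteinase inhibition reduces release of a substantial subset of astrocyte membrane proteins, while neuroligin-3 is unresolved. Its confidence interval probably spans both no effect and a meaningful reduction. It is a known ADAM10 substrate in other neural cells, so I wouldn't label it a non-responder. Three extracellular peptides fit either shed or intact protein, since most of it is extracellular.

Nor can you call the 70 unchanged proteins metalloproteinase-independent, because BB-94 can leave ADAM17-dependent shedding largely intact over days of unstimulated culture. Whether that applies to astrocytes or ADAM10 is uncertain.

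Replace the two categories with a volcano plot colored by topology. Enrichment of single-pass and GPI-anchored proteins among the 31 would support shedding. The increases may partly reflect median normalization, which pushes everything up when many proteins fall and could also shrink the neuroligin-3 effect. Renormalize to stable secreted proteins. If the cytosolic increase persists, suspect mild drug-related leakage.

Before the meeting, blot the pellets for neuroligin-3. Accumulation with drug would support blocked shedding, although no change wouldn't exclude it.

Split each remaining culture between DMSO and BB-94, collect for 12 to 24 hours to limit stress, and measure LDH. Spin at 100,000 g, then blot the concentrated supernatant, pellet and lysate with ectodomain and tail antibodies. A shorter, soluble, tail-free band that falls with drug indicates shedding, whereas full-length protein in the pellet indicates vesicles or debris. If blotting is too insensitive, use targeted MS on those fractions. If the soluble band persists with drug, plan separate stable knockdowns of ADAM10 and ADAM17 in future cultures before excluding either.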